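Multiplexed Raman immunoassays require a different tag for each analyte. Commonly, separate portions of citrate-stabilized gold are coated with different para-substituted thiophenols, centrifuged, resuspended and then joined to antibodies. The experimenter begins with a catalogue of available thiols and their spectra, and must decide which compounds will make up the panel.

Rank the substituents by Hammett constant, σp, and seek distinct bands only among those with strongly positive values, such as nitro (0.78) and cyano (0.66). Spectra alone cannot show whether a tag will stay dispersed. Thiols displace citrate and weaken the negative charge that separates particles, and electron-withdrawing groups limit this loss. Polarity offers no assurance, since methoxy, hydroxy and amino groups donate electrons and promote aggregation. Trouble begins around −0.2, although that boundary rests on few compounds and may move with conditions. Always compare absorbance after resuspension with identically handled uncoated gold.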